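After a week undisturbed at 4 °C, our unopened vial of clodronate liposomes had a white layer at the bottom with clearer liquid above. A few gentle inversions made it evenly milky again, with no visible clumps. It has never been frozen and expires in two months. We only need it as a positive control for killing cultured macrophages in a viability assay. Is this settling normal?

Yes, that's normal. Clodronate liposomes are large enough to settle during storage, and returning to an even, milky suspension after gentle inversion is just what they should do. Yours are in date and have never been frozen, so go ahead and use them.

Let the vial reach room temperature and invert it again just before each withdrawal so that every well gets the same dose. Don't sonicate or filter it, and return the remainder to 4 °C.

If you don't have a working dose yet, try 1:1000, 1:200 and 1:50 in medium and read at 24 and 48 hours, since the cells must engulf the liposomes before they die. Include PBS liposomes if you have them, plus cell-free blanks for an absorbance readout, because the suspension scatters light.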